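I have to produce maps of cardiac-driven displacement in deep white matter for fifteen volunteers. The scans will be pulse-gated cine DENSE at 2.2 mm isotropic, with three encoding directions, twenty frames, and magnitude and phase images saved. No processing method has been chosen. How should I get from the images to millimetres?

Tiny movements in fairly large voxels make me cautious. When software infers motion from brightness, fluctuations in mixed voxels may be counted as displacement. That probably explains why phase-based optical flow on brain cine can read high above about 1.8 mm.

But that route needs a step that turns intensity changes into motion, and I have none. DENSE writes displacement directly into the MR signal's phase, which is a different quantity from the image-filter phase used in optical flow. The 1.8 mm limit gives me no reason to alter this acquisition. I'll process it normally: unwrap the phase, remove background offsets, convert each direction using its encoding frequency, and apply the white matter mask.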